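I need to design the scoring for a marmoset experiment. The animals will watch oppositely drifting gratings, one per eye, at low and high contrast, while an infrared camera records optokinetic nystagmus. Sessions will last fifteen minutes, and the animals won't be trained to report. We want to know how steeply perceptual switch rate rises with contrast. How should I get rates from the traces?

Any method I pick will count hidden events through a noisy proxy, at both ends of a range. Where events are rare, there's little to miss and false alarms dominate the error. Where they're common, misses dominate. The slow condition would be lifted and the fast one lowered, making contrast seem less influential than it is.

Limited human evidence shows that pattern: nystagmus gives slow switchers too many switches and fast ones too few, even at correlations near 0.9. Constant false alarms with proportional misses probably explain it. Whether marmoset scoring does likewise needs testing.

Without reports, my reference must be replay. I'll interleave physical reversals at slow through fast rates, at each contrast, and detect changes in slow-phase direction. Fitting measured rate M = hT + f against the known rate T should reveal any compression. I'll also match events within about 1.5 seconds around the typical lag, to see whether short intervals really suffer more before touching the filter. Contrast may alter tracking, so each level gets its own coefficients if they differ. I'll report M alongside (M − f)/h, stating that the correction assumes replay errors carry over to rivalry.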